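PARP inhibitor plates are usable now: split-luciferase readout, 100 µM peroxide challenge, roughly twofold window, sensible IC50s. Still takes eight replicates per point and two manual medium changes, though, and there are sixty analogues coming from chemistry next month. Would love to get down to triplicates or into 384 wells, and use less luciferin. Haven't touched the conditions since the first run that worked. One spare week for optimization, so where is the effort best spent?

Spend it on widening the window, starting with less peroxide and a PARG inhibitor, because a twofold response is probably what forces eight replicates. WWE-based split-luciferase reporters can dim above roughly 50 µM peroxide, so 100 µM may be costing you signal, though the limit depends on your cells and reporter. Blocking PAR breakdown should make the signal both larger and longer lasting.

Use the first two days to cross 0, 12.5, 25, 50, 100 and 200 µM peroxide with 0, 0.3, 1 and 3 µM PDD00017273, reading kinetically for an hour with matched olaparib controls. Choose a peroxide dose on the rising part of the curve. PARG inhibition alone may also be enough.

On day three, remove the medium changes. Seed in phenol red-free, pyruvate-free medium with HEPES, add compounds and luciferin together for an hour, then add the challenge as a concentrate. Recheck the peroxide dose, since it acts more strongly without pyruvate. Try luciferin at your current concentration, half and a quarter.

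Use the last two days to repeat control plates and three known inhibitors in triplicate, aiming for Z′ of at least 0.5. IC50s may shift, so check the rank order and keep a reference inhibitor on every plate.

I would move to 384 wells only if that passes and you have a dispenser, starting around 3,000 cells in 40 µL. Otherwise, sixty eight-point curves in triplicate fit on twenty 96-well plates with controls. If noise remains limiting, normalize each well to a luciferin baseline read before compound addition.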